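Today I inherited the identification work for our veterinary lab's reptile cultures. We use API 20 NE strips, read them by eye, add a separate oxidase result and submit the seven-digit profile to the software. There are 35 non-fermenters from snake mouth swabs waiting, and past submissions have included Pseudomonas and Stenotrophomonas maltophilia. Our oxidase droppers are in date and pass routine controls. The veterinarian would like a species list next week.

A rushed list could put S. maltophilia under another name despite perfectly read strips. Oxidase contributes to the last profile digit, and this species can read differently depending on the product. Ordinary positive and negative controls cannot tell me how our droppers treat it.

I will borrow ten or more confirmed isolates and order a second brand. Each isolate, plus Pseudomonas aeruginosa and Escherichia coli, gets both tests from one overnight blood agar plate, timed according to each insert. Before touching the snake cultures, I will name the deciding product, favoring one that leaves S. maltophilia negative and still detects the positive control.

Should our droppers give unexpected positives, every positive they produce gets checked with that product. Another drop of the same reagent would only repeat the bias. I will log both readings, change only the oxidase entry where warranted and resubmit the profile, using API's own confidence categories. Anything positive with both stays positive, as some strains are.

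The evidence is thin and comes from MicroScan, so I will count how often readings and names actually change here.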